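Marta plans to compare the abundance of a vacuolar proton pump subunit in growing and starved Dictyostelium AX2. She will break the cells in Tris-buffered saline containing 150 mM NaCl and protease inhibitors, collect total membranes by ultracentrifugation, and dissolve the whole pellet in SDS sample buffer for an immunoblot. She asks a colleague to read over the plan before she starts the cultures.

The plan is sound. A protein from acidic vesicles and a buffer with this much NaCl do bring a known problem to mind. When AX2 vesicles are isolated in more than about 25 mM monovalent ions, they clump and lose acidity. Labs differ in what they find, so anyone measuring vesicle pH or weak-base uptake should isolate quickly in low-salt HEPES/Tris with 210 mM sucrose and check pH and clumping against their usual buffer.

Marta, however, is dissolving the entire membrane pellet in SDS. Her antibody reports how much subunit is present, which does not depend on whether the vesicles held a proton gradient. Clumped vesicles reach a total membrane pellet along with dispersed ones, and she is making no attempt to separate one organelle from another. Neither change can affect her readout, so a buffer comparison would tell her nothing useful.

She should keep the samples cold, treat growing and starved cells alike, load equal protein and confirm even transfer. She can go ahead with Tris-buffered saline as written.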